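A growth supplement is meant to keep a mutant alive by providing what it can't make. Give E. coli the wall precursor diaminopimelate, and you can delete its synthesis genes. Try that in Vibrio natriegens and you get no mutants, possibly because the supplement never gets inside.

Now think of a fat-soluble inhibitor that travels through a membrane to reach a transporter. Swap native-like lipids for short, saturated ones, and its apparent potency drops, perhaps through poor penetration. Neither explanation is proven, but both suggest that success in accessible material may not carry over.

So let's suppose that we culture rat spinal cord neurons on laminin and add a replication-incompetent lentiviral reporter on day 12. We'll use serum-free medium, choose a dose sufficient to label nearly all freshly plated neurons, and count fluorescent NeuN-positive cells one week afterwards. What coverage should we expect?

Our vector is the supplement or inhibitor, and freshly plated cells are the easy case. Older neurons accumulate hyaluronan-rich matrix, so I'd suspect lower coverage, which we might wrongly blame on spoiled vector.

This obstacle is extracellular, which lets us attack it with an enzyme. In rat cortical cultures, where matrix appears to limit access, hyaluronidase labels additional neurons without detectably killing more. For spinal neurons, we have to check. Dissolve it that day, add 0, 10 or 30 U/mL with the vector, and leave it at least two days. Measure death at three and seven days, and keep the dose that gives the best coverage without harm.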